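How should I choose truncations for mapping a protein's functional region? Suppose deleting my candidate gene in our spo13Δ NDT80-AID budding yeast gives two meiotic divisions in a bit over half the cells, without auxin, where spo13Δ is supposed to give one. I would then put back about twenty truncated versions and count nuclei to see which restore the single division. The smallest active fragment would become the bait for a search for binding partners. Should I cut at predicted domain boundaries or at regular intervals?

Domain boundaries are a sensible start, but the result you describe would not yet give you a phenotype to map. NDT80-AID by itself lets about half of spo13Δ cells divide twice. The tag leaves roughly a tenth of the normal Ndt80, with no need for auxin or TIR1, and this is easy to miss because otherwise normal cells cope well. If the tag accounts for your rescue, even the full-length candidate gene won't reverse it, and twenty truncations will tell you nothing about which bait to use.

Do this before ordering primers.

1. Assemble spo13Δ and spo13Δ with your deletion, each with native NDT80 and with NDT80-AID.
2. Sporulate the four strains in parallel without auxin, using replicate cultures, and count the cells completing both divisions. Compare each double mutant with its own single mutant.
3. Blot extracts from equivalent meiotic stages to measure the Ndt80 reduction in your strains. Probe with an antibody to Ndt80, as one directed at the tag gives you no untagged level to compare with.
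4. Wherever the deletion makes a difference, put back the full-length gene and confirm that it reverses that difference. In tagged cells, expect full complementation to leave about half the cells still dividing twice.

Then let the counts choose the project. If the deletion rescues with native NDT80, make your truncations in that background and take the smallest complementing fragment as bait.

If it adds second divisions only in the tagged background, you have a joint effect. You can map that, scoring fragments against the tagged single mutant and limiting your claim to cells with the tag.

If it adds nothing in either background, the gene could still take part in meiotic control, but this assay cannot map its function. In that case, shelve the truncations until you have a phenotype that depends on the gene.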